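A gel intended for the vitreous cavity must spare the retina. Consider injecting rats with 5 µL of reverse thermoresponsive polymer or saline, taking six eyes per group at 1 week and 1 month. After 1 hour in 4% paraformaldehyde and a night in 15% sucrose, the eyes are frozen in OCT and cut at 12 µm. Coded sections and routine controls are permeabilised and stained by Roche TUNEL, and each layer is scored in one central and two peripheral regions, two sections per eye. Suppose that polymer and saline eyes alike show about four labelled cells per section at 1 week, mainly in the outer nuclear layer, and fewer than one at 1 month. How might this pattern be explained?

I notice that the labelling is equal in both groups and fades with time, so I look first at what the eyes share. Each receives a needle wound and 5 µL, a substantial volume for a rat vitreous. A brief pressure rise or small local detachment could kill a few cells, and detachment particularly affects photoreceptors, whose nuclei form the outer nuclear layer.

If I wrongly cleared this polymer despite good controls, where would I have gone astray? The stain might have missed DNA breaks in fixed tissue. But an hour of paraformaldehyde followed by permeabilisation of 12 µm cryosections is mild, conventional preparation. A routine DNase control tests access and labelling, and the experimental sections themselves show positive nuclei. I see little room for a failure that hides only polymer-induced death.

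What staining controls cannot see is death completed before collection. Dying cells are cleared within days, so an early burst could be over by one week. However, a loss large enough to matter should leave thinner or disorganised nuclear layers, and probably some lingering excess of labelling. Matching counts make that less likely, and I could check by counting nuclear rows on the existing sections.

I would therefore explain the pattern as slight, transient injury from the injection itself, settling towards background by one month. The polymer adds no detectable cell death in the sampled retina at either time.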